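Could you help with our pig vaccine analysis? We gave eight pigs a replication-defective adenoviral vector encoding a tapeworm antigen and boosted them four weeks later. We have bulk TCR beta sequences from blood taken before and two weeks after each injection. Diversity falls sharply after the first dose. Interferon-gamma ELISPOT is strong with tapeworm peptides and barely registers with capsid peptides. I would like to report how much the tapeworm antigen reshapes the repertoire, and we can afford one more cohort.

Spend that money on pigs given empty vector, alongside more vaccinated pigs, and sequence both groups. A vector with no insert can cut blood diversity about as much as the vaccine, possibly tenfold. Your capsid ELISPOT cannot exclude this, because it detects one cytokine in response to the peptides you supplied. Sequencing also picks up expansions against other particle proteins or producer-cell residues.

1. Match the empty vector for production, dose, route and schedule. Bleed before and after every injection, and downsample all libraries to equal depth.
2. From clonotype frequencies p, calculate D = exp(−Σ p ln p), then log10(D_after/D_before) for each pig. Only a change beyond that in the controls supports an effect of the tapeworm antigen. Equal drops would not mean that vaccination failed.
3. Total the frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may separate the groups when diversity cannot. Judge any gap against the spread between pigs.
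4. Seek V and J biases and shared clonotypes that recur only in vaccinated pigs, expecting few identical sequences. As a rough bystander check, see whether clonotypes present in every baseline sample hold steady.
5. If suitable peptide–MHC multimers exist for your pigs, sort and sequence the binding cells to validate candidates. Some bulk patterns may not hold up.
6. Restimulate cells with the whole vector preparation to catch responses that capsid peptides miss. You still need the sequenced controls.

The evidence for this effect is thin and comes from lentiviral vectors in mice, so your controls must establish its size in pigs. Small groups may miss modest differences. If you have room, add buffer-only pigs to reveal handling and time effects.

For now, write that reduced diversity followed immunization and that these data cannot separate antigen from vector preparation. Present ELISPOT separately as evidence that a tapeworm-specific response exists.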